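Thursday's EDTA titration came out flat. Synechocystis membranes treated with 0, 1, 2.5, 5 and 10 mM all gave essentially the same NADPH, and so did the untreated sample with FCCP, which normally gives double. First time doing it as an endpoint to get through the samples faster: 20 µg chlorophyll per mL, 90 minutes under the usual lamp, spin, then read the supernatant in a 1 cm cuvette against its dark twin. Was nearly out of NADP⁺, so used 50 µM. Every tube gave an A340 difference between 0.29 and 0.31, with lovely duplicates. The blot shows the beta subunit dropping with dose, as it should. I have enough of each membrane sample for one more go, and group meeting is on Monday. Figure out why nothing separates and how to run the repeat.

Every tube ran out of NADP⁺. Complete reduction of 50 µM gives an A340 of 0.31 in a 1 cm cuvette, exactly where they all landed, including the FCCP control. The blot says the stripping worked, but these endpoints can't tell you the rates.

For the repeat, borrow enough NADP⁺ for 0.5 to 1 mM and go back to initial slopes. Keep the chlorophyll, ferredoxin and lamp as usual, and read every 20 to 30 seconds for about three minutes, or longer if the rise is small. A rate of 50 µmol per mg chlorophyll per hour would have exhausted Thursday's supply in three minutes, so extra NADP⁺ alone may not rescue a 90 minute incubation.

Before committing the treated samples, run untreated membranes with and without FCCP, using spare material if possible. Proceed once both are linear and show the usual twofold difference. If you still prefer an endpoint, choose a time within the FCCP sample's linear range and stagger the starts so that illumination is identical.

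If you can't get more NADP⁺ before Monday, use 50 µM with about 5 µg chlorophyll per mL and fit only the first 0.06 to 0.1 of the absorbance rise.

Expect rates to climb with dose, though under a modest lamp they may plateau well below the FCCP value because EDTA also strips the light-harvesting phycobilisomes. If so, hold off choosing a dose until after Monday, when you can compare again with purified phycobilisomes added back to every sample, controls included.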